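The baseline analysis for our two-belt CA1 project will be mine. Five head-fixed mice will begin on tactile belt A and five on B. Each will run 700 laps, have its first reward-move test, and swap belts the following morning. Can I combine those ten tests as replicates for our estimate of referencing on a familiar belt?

Putting two environments under one label makes me pause, because equal practice can conceal unequal histories. A second belt can leave CA1 mostly goal-referenced even after matched training, which would inflate a pooled estimate. Reports are mixed, so a lab interpreting second-belt data has to check for that after equal laps.

For it to affect my estimate, though, some mouse would have to meet its second belt before its test. The swap comes the morning after. Whether the belt is A or B, every session in my set comes from the only belt that the animal has known, which is just how a baseline should be taken.

I'll combine them as usual, calculating space-referenced, goal-referenced and intermediate fractions for each mouse and summarising them with n equal to ten.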